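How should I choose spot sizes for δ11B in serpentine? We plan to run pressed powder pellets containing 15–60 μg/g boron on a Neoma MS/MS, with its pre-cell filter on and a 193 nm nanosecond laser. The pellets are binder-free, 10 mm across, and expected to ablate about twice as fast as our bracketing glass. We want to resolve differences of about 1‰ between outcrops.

Best answer: Scattered argon and calcium ions are the usual worry with boron, but your filter removes that background.

Think instead about having two targets that respond differently to the same probe. You cannot then make both the settings and the quantity sampled alike, and calibration will cancel the bias only if you match whichever one governs it.

Experience with older instruments says to equalise mass by narrowing the pellet beam, since extra plasma load should lower δ11B. Yet with your equipment, carbonates read higher when their beam exceeds the glass's, and equal diameters work best even for a pellet ablating twice as fast. The cause may be coarser particles from wide beams, but nobody has established that. Narrowing your spot would probably just cost precision, while widening it for a boron-poor outcrop might make that outcrop falsely heavy. For serpentine, that remains a suspicion.

So match diameter and let the masses differ. Try 50–80 μm at 4.5 J/cm² and 12 Hz, choosing a size that gives about 40 mV of 11B on 10^11 Ω amplifiers from your poorest pellet. Use the same settings and mode on the glass. To test the suspicion, hold the glass beam fixed and run one homogeneous pellet in triplicate at smaller, equal and larger diameters. Then check that a similarly textured secondary standard gives its accepted value at the matched size.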